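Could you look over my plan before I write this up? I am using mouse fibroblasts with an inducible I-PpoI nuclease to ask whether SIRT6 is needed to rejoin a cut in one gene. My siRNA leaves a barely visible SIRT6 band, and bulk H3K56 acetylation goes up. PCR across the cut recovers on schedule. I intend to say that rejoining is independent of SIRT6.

First find out whether SIRT6 still reaches the cut. One break may need so few molecules that your faint band can supply it, even while bulk acetylation rises. Run chromatin immunoprecipitation beside the cut for SIRT6 and H3K56ac before induction, at its end, and throughout repair. Subtract IgG from each percent input, and normalize the mark to H3. Divide knockdown occupancy by non-targeting control occupancy wherever the control clearly exceeds background. Claim independence only if SIRT6 stays near background and local acetylation stays high. Reduced or delayed recruitment leaves the requirement unresolved.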